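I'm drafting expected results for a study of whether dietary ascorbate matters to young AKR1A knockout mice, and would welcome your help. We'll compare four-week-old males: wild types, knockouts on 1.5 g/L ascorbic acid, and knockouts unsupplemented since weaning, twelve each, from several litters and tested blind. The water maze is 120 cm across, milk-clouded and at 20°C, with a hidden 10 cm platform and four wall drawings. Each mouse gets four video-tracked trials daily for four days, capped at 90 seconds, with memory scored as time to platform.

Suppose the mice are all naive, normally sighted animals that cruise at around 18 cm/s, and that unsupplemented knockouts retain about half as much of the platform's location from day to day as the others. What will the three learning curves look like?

A mouse lowered into this pool for the first time knows nothing about the platform. It follows the wall, makes some crossings and eventually bumps into it or times out. At 18 cm/s it can cover about 16 metres in 90 seconds, enough for chance finds to be common. Later it can steer by the drawings, and a direct swim takes only around five seconds, leaving plenty of room for learning to show.

An ascorbate-deprived mouse might be weaker, and so arrive late despite knowing the way. However, turning 25 seconds into 40 would require slowing to about 11 cm/s, whereas you specify similar speeds. Marked weakness is also unlikely after only about a week without supplement in animals that retain some ascorbate synthesis. Your tracked speeds and path lengths will show any smaller contribution.

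The mouse also feels the cold. At roughly 15 g, it loses heat quickly in 20°C water and keeps cooling if it waits wet. Back-to-back trials could slow it, especially if poor memory keeps it swimming longer. Drying it and allowing ten minutes or so in a warmed cage between swims should keep this small. Each morning it starts warm again, carrying whatever it remembers from yesterday.

I would expect three falling curves that begin together and then separate. As rough illustrations, wild types and supplemented knockouts should overlap at daily means of 60, 42, 30 and 22 seconds, while unsupplemented knockouts run nearer 60, 50, 42 and 36. Halving retention will not necessarily double latency, because the mice relearn during each session. The gap should therefore be clearest on the first trial of days two to four and narrow within each day. The shallower curve would reflect the memory deficit you propose, with supplementation restoring wild-type learning.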